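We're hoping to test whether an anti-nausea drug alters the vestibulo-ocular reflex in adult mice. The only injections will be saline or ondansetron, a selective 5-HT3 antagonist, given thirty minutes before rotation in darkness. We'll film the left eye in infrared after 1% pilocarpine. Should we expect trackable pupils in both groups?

A systemic blocker alongside a drug needed for recording always makes me compare their targets. If they share a receptor, the recording aid can fail just in the treated animals. That happens with another anti-nausea drug, scopolamine, which occupies the muscarinic receptors that pilocarpine uses. Those experiments call for added brimonidine/timolol to weaken the pupil's dilator.

Ondansetron acts at a serotonin receptor, however, and neither of your groups gets a muscarinic antagonist. The sphincter can respond, and under those conditions pilocarpine alone normally suffices. So yes, expect trackable pupils in both. Apply your usual drop to every mouse, wick away the excess, and record once the pupil has narrowed.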